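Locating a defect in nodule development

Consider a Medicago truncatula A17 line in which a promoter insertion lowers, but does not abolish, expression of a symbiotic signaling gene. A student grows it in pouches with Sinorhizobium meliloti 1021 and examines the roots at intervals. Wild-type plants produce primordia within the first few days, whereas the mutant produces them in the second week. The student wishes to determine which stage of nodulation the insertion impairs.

Such observations arise from two organisms developing together, and the timing reflects both. A fully functional host may start nodules promptly with an indifferent partner, as 1021 is for A17. A partly disabled host can lag by days with the same bacterium. Reading the first missed milestone as the affected stage may therefore overstate an early defect and overlook a later one, however often the experiment is repeated.

Before assigning a stage, inoculate both genotypes in parallel with the usual strain and with a highly compatible one, here S. medicae WSM419, at equal densities. Record primordia, white nodules and pink nodules at roughly 4, 10 and 18 days. Measure the mutant against its wild-type control for each strain, and test whether the contrast differs between strains.

Abnormalities found with both partners can be credited to the allele under the conditions used. A delay that eases with WSM419 is described as strain-dependent, and the nodules that then form should be examined for later faults. Support for this effect is still slender, so its magnitude must be established for each mutant.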